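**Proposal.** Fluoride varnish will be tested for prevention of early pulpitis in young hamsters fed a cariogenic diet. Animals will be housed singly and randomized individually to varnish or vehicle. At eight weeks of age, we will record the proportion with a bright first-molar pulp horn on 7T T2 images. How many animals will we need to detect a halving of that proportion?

**Review.** Cage effects often inflate the required number, but single housing and individual allocation remove that problem.

Your calculation does assume that preventing the disease prevents the outcome being counted. If healthy subjects also have that outcome, both arms sit near the ceiling, and adding subjects won't rescue the comparison.

I suspect this of bright horns. They occur in nearly all sound molars of young rats, possibly through cusp wear, and look similar under moderate caries. Should hamsters share the trait, even a perfect varnish would appear useless.

Postpone the power calculation until you have scanned sound, age-matched hamsters and a few at each micro-CT lesion depth, with matched histology. If sound horns are bright and free of inflammatory cells, discard horn brightness as evidence of early pulpitis. Check also whether the later rat patterns hold: a widening bright area with no detectable gain in peak signal, then a focal dark zone at exposure, where inflammation is worst. Your present rule could count that last stage as protection. Unless the pilot shows that MRI separates early disease from health, make inflammatory cell counts the primary outcome, and size the groups from their variation between animals.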